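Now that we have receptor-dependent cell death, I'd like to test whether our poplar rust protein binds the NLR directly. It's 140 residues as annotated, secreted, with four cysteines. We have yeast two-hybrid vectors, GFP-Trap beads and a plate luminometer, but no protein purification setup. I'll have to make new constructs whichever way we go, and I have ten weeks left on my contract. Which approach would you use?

I'd use yeast two-hybrid as the main test, with a GFP-Trap co-IP in parallel. Yeast is your best evidence for direct binding because other plant proteins are absent, and it suits rust effectors such as AvrL567 and AvrM with their NLRs. Co-IP shows association in the plant but can't exclude a bridging protein.

Before ordering primers, run the 140 residues through SignalP and leave the signal peptide out of every fusion, since the mature protein is what meets the NLR inside the cell. If a trimmed construct gave your cell death, keep that boundary. Otherwise, if the predicted signal peptide exceeds about 30 residues, also clone a version lacking only 20 to 26, as overtrimming can cost you recognition.

1. In weeks 1 to 3, clone everything. For yeast, make the mature effector, full-length NLR, LRR region and any integrated domain as both bait and prey. For leaves, make the effector with GFP at either end, plus an HA-tagged NLR.
2. In week 4, check that the tagged proteins still trigger cell death, and test the baits for autoactivation.
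3. In weeks 5 to 7, score yeast on medium lacking histidine, adding 1 to 10 mM 3-AT if there's background, and blot for expression. For co-IP, harvest before collapse, usually at 24 to 40 hours, and bind to the beads for one to two hours at 4 °C. Include an unrelated effector and NLR in both assays.
4. Keep weeks 8 to 10 for repeats and writing up.

Sow plants weekly from now. If the tissue dies too quickly, infiltrating about 2 mM lanthanum chloride can delay it. P-loop mutants also prevent death, but can lose effector binding.

Split luciferase is the better plant assay if the NLR blots poorly or you want to compare many variants, though it only shows proximity. If you can borrow the vectors, build those fusions in the first round as your fallback.

Positives in both yeast and leaves would strongly support direct binding. A yeast negative wouldn't exclude it, particularly as those four cysteines may need disulfides that form poorly there. With only a plant positive, write "associates with".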